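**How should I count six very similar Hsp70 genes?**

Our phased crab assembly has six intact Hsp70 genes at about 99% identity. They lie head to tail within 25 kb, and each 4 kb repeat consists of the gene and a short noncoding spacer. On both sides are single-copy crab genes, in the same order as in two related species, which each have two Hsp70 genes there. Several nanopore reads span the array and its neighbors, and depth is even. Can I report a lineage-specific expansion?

Count them as six host genes in a tandem array, and proceed with the usual duplication analysis.

Near-identical genes can mislead when each belongs to a separate copy of a large integrated DNA virus. In that case, similarity continues through neighboring genes, potentially for hundreds of kilobases, and the gene count follows the number of viral copies. Your repeated unit is already known. It is 4 kb long, holds only Hsp70, and lies in a conserved host neighborhood. There is no larger element to reconstruct.

1. Confirm the count in the spanning reads. Anchor them in the unique sequence on both sides and count the units between. Together with the even depth, this guards against a collapsed or overextended array.

2. Count each haplotype separately. Six genes in a row on one molecule are distinct loci, while their counterparts on the homologous chromosome should not be added to the total. If the haplotypes differ in length, give both counts.

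3. Check the gene models for accidental splits or fusions, which are common in tandem arrays. Search the relatives' genomic sequence with the same criteria, and make sure their intervals contain no gaps or excess depth that could hide copies.

4. Align the coding sequences from all three species with an outgroup, build a gene tree, and reconcile it with the species tree. If two copies is the supported ancestral state, your lineage has a net gain of four. That need not mean four events, since unequal crossing over can add several units at once.

5. Look for gene conversion before dating anything. Exchange among tandem copies can keep old duplicates very similar, so 99% identity alone does not establish a recent origin.

If the relatives' counts and the ancestral state hold up, report a lineage-specific tandem expansion, and illustrate it with the conserved gene order and the spanning reads.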